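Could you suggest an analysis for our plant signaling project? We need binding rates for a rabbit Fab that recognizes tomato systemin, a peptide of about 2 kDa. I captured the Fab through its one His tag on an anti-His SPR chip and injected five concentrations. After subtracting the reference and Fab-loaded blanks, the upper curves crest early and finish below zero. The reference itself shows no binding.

Systemin binding appears to release Fab, a loss that peptide-free blanks miss and that biases a global 1:1 fit. Fit the phases separately instead.

First, trim association before each downturn and fit R = Req × (1 − exp(−kobs × t)). The slope of kobs against molar concentration gives ka. Next, fit dissociation from the injection's end to R = A × exp(−kd × t) + offset, permitting negative offsets, since forcing zero inflates kd.

Some bias may remain, so vary the cutoffs and switch to biotin capture if the rates move.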